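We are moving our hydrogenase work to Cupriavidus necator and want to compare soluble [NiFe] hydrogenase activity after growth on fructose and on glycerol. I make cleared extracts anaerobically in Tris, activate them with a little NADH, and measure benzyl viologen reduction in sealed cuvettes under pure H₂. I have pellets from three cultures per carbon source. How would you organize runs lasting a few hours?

First find out whether your extracts need desalting and glutathione. Cyanobacterial extracts can stall despite anaerobic handling, and this treatment can roughly double their peak rate and prolong activity. Its value is unestablished for your organism, Tris, NADH activation, or pure H₂, so begin with one extract divided three ways.

Leave one portion untreated. Desalt the remainder anaerobically, loading 0.5 mL per 5 mL column after equilibration with 25 mL of anoxic buffer, and eluting in about 2.5 mL. Give half the eluate fresh reduced glutathione at a final 2.5 mM. Match all portions at 0.5 mg/mL, using protein values measured after any desalting.

Activate them identically and follow 545 nm for about 200 minutes, diluting further if absorbance leaves the linear range. Include thiol-only, hydrogenase-free, and H₂-free controls, since NADH can itself support dye reduction in extracts.

Compare the opening half hour, the steepest half hour, and minutes 120–150. Then process all six cultures using whichever preparation gives the highest sustained H₂-dependent rate.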